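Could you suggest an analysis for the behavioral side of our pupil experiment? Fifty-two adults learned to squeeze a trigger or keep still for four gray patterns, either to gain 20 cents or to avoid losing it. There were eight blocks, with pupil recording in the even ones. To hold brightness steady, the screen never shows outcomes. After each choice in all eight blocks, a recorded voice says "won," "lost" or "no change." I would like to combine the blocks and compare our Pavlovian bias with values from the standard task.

You can combine them. The thing to establish in a design like this is whether people ever had to choose without learning the result. When such blocks are interleaved with feedback blocks, pressing can fall mainly for loss cues and enlarge the measured bias, perhaps through caution or a reduced sense of control. Pooling would then spoil a comparison with feedback-only tasks.

Your recorded voice announces every outcome. Participants therefore had feedback throughout, whatever the screen showed, and the ordinary analysis is appropriate.

1. Calculate each person's proportion correct for go-to-win, go-to-avoid, nogo-to-win and nogo-to-avoid in each block. Plot these to confirm that learning occurred.

2. Average across the eight blocks and take (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Positive values mean that people squeezed more readily for possible gains than under threat of loss.

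3. Fit the mixed model accuracy ~ action × valence × centered block number. Set nogo and avoid to +0.5, and go and win to −0.5. Include participant intercepts and, where estimable, slopes for action, valence and their interaction. The action × valence coefficient is the bias at the middle of the session.

4. Read its interaction with block number to see whether the bias drifted with practice, allowing for either direction.

5. Present the bias with its confidence interval, the four condition means, overall accuracy, and go minus nogo accuracy. If go-to-win is nearly perfect, confirm the interaction with a trial-level logistic model.

6. Set your estimate beside those from the standard task, checking that the score is defined identically, since an average of the two differences is half their sum. Note any differences in trial count, stakes and feedback reliability, and mention that your outcomes were spoken.

You do not need separate bias estimates for the odd and even blocks to answer this question.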